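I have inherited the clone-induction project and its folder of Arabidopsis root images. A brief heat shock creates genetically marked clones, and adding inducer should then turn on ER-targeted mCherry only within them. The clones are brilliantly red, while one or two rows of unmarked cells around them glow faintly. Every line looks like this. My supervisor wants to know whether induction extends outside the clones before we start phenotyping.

I can't call this leaky induction yet. Some product may miss the ER, and free mCherry could spread through plasmodesmata, giving the same fringe in every line. What I need is its location inside the neighbors. I'll zoom in, raise the exposure for them, and take thin optical slices through their nuclei. Dark nuclei ringed by a fluorescent network would support induction there. Glowing nuclei and cytoplasm alone, next to clones with ER signal, would point to imported protein. That wouldn't exclude slight induction, but I wouldn't score those cells as induced.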